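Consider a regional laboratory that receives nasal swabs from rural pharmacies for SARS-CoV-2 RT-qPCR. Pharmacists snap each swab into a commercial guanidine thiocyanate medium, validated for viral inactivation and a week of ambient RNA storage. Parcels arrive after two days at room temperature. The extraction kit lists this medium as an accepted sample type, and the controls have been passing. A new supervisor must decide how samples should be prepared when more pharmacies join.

The usual approach is to add proteinase K at the laboratory, and its weakness is that the enzyme does nothing for the journey. When swabs travel in water or a Hanks-based medium, nasal RNases can degrade RNA on the way, and staff must open infectious tubes to add the enzyme. In that setting, it makes sense to collect into water already containing 0.4 mg/mL proteinase K and heat the tubes before opening them.

These swabs, however, go straight into a validated guanidine medium. It denatures RNases and inactivates virus in the collection tube, and two days is well within its storage limit. A protease added beforehand would have no gap to cover.

The supervisor should therefore issue the same tubes to the new pharmacies. On receipt, staff check the collection date and look for leaks, transfer the specified volume, and add proteinase K wherever the kit directs. They then purify the RNA and amplify it with the normal controls. Purification remains necessary because guanidine inhibits the reaction. The waste must never be mixed with bleach, which releases toxic gas.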